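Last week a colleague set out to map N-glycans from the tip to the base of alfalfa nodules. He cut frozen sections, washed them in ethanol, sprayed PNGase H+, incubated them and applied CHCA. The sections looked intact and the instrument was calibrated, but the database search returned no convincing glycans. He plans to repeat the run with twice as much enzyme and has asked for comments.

Change the tissue preparation before spending more enzyme. Unfixed nodule sections can come out blank even when they look excellent. Their glycoproteins may have washed off or become inaccessible on dehydration, and extra enzyme is unlikely to remedy either problem.

He should take spare whole nodules, including frozen ones, fix them for 24 hours in 10% formalin, and process them into paraffin. Sections cut at 7 µm need baking, dewaxing and rehydration, followed by half an hour of steaming in citraconic buffer near pH 3. The slides should then be desiccated directly, because the usual water exchange would remove the acid that PNGase H+ requires. About 100 U/mL of enzyme, with two humid hours at 37°C, is an appropriate starting point.

This diagnosis is provisional, since the mechanism is untested and other groups have had varying outcomes. He can check it by running one fixed section alongside a frozen one. Xylosylated and core-fucosylated glycans that appear on the fixed tissue, but not in its cracks, would justify embedding the rest.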